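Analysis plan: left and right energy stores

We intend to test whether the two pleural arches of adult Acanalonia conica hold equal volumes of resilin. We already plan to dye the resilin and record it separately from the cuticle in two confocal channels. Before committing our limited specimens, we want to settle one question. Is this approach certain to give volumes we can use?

Acridine Orange does outline resilin in adults of this species, and it avoids the ambiguity of 405 nm imaging, in which chitinous cuticle also shines blue. The reason for the dye's preference is unresolved, but we do not need it to use the stain. The agreement with ultraviolet views rests on visual judgement, and cuticle can contribute background to the dye channel, so a usable volume is not automatic in every preparation.

We will photograph each muscle-free arch under wide-field ultraviolet, then incubate it overnight with Acridine Orange at 0.01 mg/ml in PBS plus 1% Triton X-100. Once it is cleared, we will capture the dye at 488 nm (emission 520–580 nm) and cuticle at 405 nm (emission 410–465 nm). One undyed arch will be scanned in the same mountant with unchanged settings.

Wherever both arches of an animal stain well above that control and match their photographs, we will calculate the left–right difference from the dyed volumes.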